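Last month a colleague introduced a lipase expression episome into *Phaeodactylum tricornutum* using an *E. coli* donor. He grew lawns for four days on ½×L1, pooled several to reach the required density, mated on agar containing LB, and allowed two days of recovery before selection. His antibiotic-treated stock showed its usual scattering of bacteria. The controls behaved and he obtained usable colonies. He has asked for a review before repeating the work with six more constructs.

The mating and recovery are sound, but the LB comes in four days too late. Lawns raised on ½×L1 with 5% LB yield around twice as many diatoms, so he would have fewer to pool. Those cells also give around twice as many exconjugants at the same density. Pooling plain lawns makes up the cell number but misses that second benefit.

He should pour one medium for growth and mating. For a litre, he autoclaves 10 g agar in 450 mL water and, at 50°C, adds 500 mL sterile L1 and 50 mL LB. After four days in the light at 18°C, he should inspect the cells under the microscope and adjust them to 5 × 10⁸ per mL. The selection plates stay as they are.

He may worry about feeding the resident bacteria, but the advantage holds when their numbers are low. A heavy load would need reducing first. Because the evidence is narrow, I suggest running one construct with recipients from each medium at matched density.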